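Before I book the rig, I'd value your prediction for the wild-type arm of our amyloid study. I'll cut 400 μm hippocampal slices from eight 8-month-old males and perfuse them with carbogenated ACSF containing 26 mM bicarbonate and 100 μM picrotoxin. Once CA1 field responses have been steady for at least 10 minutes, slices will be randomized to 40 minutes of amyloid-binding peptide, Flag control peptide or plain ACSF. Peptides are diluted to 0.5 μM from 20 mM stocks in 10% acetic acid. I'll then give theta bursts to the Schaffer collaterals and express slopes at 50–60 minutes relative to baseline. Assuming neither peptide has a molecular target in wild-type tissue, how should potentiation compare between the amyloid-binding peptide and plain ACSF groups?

Slice LTP recording relies on well-buffered medium, a stable baseline and tissue that responds without runaway firing. The first question is whether the acidic stock disturbs that medium. Going from 20 mM to 0.5 μM is a 40,000-fold dilution, so 10% acetic acid, roughly 1.7 M, becomes about 44 μM. Against 26 mM bicarbonate under continuous gassing, this shifts pH by roughly a thousandth of a unit. Acidification or acetate effects would need far higher, roughly millimolar, concentrations, so plain ACSF is a fair comparator.

The peptide could also alter basal transmission during the 40-minute application, which would then be counted as a change in potentiation. Without a molecular target, however, this would require a nonspecific action such as membrane disruption, which is unlikely for a short peptide at 0.5 μM. Any drift large enough to matter would be visible before the theta bursts.

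Finally, picrotoxin can promote epileptiform bursting, particularly with CA3 connected. Eight-month-old hippocampus still supports robust LTP, and the disinhibition is common to all randomized groups, so it might cost some slices but should not create a peptide difference. Cutting between CA3 and CA1 is the usual remedy if bursting appears.

Potentiation should therefore be essentially the same with the amyloid-binding peptide as with plain ACSF, and Flag should match both. As a rough estimate, slopes at 50–60 minutes might reach 140–180% of baseline, depending on the burst protocol. The wild-type arm can go ahead as planned.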